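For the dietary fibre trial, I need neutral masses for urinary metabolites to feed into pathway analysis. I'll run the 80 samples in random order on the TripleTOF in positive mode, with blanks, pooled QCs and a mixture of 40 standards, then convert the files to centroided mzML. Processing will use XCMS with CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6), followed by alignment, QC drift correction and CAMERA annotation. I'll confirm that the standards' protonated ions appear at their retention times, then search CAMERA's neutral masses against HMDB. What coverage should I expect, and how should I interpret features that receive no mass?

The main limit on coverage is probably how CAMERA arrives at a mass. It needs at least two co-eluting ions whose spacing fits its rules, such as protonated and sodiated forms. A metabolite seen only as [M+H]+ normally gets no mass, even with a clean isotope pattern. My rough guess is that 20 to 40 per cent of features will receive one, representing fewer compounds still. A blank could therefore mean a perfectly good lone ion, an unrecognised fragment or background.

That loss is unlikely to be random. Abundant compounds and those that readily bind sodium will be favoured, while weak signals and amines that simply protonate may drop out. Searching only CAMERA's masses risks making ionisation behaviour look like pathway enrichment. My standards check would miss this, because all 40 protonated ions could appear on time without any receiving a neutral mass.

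Before blaming chemistry for a lone ion, I should ask whether processing could have removed its partner. My call sets three parameters and inherits the rest, including prefilter = c(3, 100), which discards traces lacking three scans at an intensity of at least 100. That is an absolute threshold, and I haven't checked it against the scale of my centroided files. Adducts and fragments are often much weaker than the protonated ion, so they could disappear while every standard is still found. Lowering snthresh would not help, because the prefilter acts first.

I'll list the standards' co-eluting companions from the raw spectra, then process the mixture and a pooled QC with the default and with c(0, 0). I'll use the strictest setting that preserves those companions, and take the fraction of standards given correct masses as an optimistic coverage estimate. Features that still lack a mass may be real metabolites, so those passing blank and QC filters will be searched as tentative [M+H]+ ions, excluding heavier isotopes.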